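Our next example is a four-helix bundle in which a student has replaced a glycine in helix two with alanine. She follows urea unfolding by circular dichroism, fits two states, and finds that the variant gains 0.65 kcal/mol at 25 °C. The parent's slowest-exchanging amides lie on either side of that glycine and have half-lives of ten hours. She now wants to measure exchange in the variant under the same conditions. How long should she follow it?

First, locate the substitution on the parent's protection map. CD can exaggerate a global gain when a change stiffens a helix that frays independently of the core. Her substitution sits among the slowest amides, in the structure that opens last, so the ordinary prediction applies.

Assuming EX2 exchange, the slowing is exp(ΔΔG/RT), or exp(0.65/0.59), which is about three. She should expect half-lives near thirty hours and collect spectra from roughly eight to ninety hours. She can then convert the core protection factors into a free energy in the usual way.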